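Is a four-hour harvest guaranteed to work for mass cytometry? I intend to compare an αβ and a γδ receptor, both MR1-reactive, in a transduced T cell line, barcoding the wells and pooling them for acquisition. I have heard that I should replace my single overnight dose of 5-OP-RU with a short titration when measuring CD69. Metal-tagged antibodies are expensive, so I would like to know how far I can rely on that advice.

It is a sound default, but four hours is a starting value and carries no guarantee for every pair. With MR1-reactive receptors in a transduced line, an early reading exposes sensitivity differences of about tenfold that can vanish by 20 hours at a single dose. The convergence happens in the cells, so metal tags will not rescue the overnight assay. Whether CD69 reaches a plateau over time or only saturating doses hide the gap is unsettled, and reading early works either way.

Check surface CD3 and MR1 tetramer binding, then titrate 5-OP-RU from 0.0001 to 1 nM. Use 100,000 T cells and 50,000 presenting cells per well in triplicate, with receptor-knockout controls. Stimulate parallel wells with plate-bound anti-CD3 for the same four hours, since similar responses exclude a general signalling defect. Gate out the presenting cells and compare the doses giving equal mean CD69 signal.

Because your pair is new, culture a duplicate plate for 20 hours. Expect any gap to show at four hours, and report that dose ratio. If neither plate separates the receptors, measure CD3ζ phosphorylation before calling them equal.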